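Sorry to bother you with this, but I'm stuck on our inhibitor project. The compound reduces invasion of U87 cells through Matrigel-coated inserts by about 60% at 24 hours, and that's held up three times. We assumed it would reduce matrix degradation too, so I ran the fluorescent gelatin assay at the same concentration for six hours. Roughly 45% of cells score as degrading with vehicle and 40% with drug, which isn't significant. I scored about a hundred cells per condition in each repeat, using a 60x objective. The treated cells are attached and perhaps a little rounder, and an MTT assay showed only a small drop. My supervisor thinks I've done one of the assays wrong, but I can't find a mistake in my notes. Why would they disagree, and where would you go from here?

Both assays are probably right. Invasion also requires motility, and the rounding hints that your compound affects adhesion or the cytoskeleton. U87 cells can also squeeze through Matrigel with little proteolysis.

Alternatively, percentage scoring may hide less degradation per cell, or the drug may need longer than six hours. A small MTT drop is unlikely to explain 60%.

First, measure degraded area per cell in your existing images. If sparse fields show spots away from cells, count those separately per unit of cell-free area, since they may reflect released protease, which under-cell scoring misses. Then run coated and uncoated inserts together, with matched 24 hour cell counts. Similar inhibition in both points to motility, which live tracking can confirm.

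If migration is spared, repeat the gelatin assay after 18 hours of pretreatment. Include 25 µM GM6001 in both assays: if it blocks degradation but spares invasion, you can show your supervisor that they measure different things.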